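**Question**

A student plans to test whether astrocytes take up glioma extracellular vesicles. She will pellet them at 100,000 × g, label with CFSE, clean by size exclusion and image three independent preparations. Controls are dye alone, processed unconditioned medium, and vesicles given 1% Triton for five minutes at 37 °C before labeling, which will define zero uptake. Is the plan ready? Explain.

**Model answer**

One sample is assigned a value of zero solely because of what has been done to it. Yet detection may depend on a component that tolerates the treatment. In mass spectrometry, collagen IV gives a strong signal even after digestion with collagenase, probably from end regions that the enzyme spares.

Her method detects protein in particles large enough to elute early. Vesicles that escape lysis qualify, as do aggregates that were pelleted with them or formed afterward. Her zero could thus be far too high, leading her to report no uptake. Neither of the other controls contains cell-derived aggregates, so neither can exclude them.

The plan is not ready. This Triton treatment can leave puncta and fluorescence close to untreated levels while the other controls are low. The evidence is narrow and the cause unknown. She should first verify particle destruction and removal by comparing eluates through counting, fluorescence and electron microscopy. She should then dose equal volumes from equal starting material and subtract the dye-only signal from both. A low residual would support a detergent-sensitive source. A high one would leave vesicle uptake neither demonstrated nor disproved.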